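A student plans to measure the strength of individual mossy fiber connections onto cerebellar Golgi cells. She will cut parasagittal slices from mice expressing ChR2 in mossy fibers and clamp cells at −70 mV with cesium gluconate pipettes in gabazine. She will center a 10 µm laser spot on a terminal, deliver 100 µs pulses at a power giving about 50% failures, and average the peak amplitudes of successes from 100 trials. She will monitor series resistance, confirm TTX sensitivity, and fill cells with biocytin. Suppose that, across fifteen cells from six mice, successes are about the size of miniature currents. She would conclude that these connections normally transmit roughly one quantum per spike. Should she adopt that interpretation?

The interpretation turns on what a failure means in this experiment. Minimal stimulation was developed for electrical activation of axons, where a threshold stimulus either launches a full spike or does nothing, and the terminal receives the same spike regardless of stimulus strength. Here the light falls on the terminal itself. A large mossy fiber rosette containing ChR2 can depolarize in a graded way, so laser power may set release probability directly, although labs differ on whether brief flashes give graded or all-or-none release.

If so, tuning to 50% failures would largely build in the answer. As a rough Poisson estimate, that failure rate implies 0.7 quanta per trial and 1.4 per success. Successes would resemble miniature currents even if a normal spike released several quanta. TTX sensitivity is some reassurance, but sodium channels can also amplify a local response without generating a normal propagated spike. The brief pulse does not settle this either, since ChR2 stays open for milliseconds afterward.

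Even with full spikes, averaging only successes measures the response when release occurs. Transmission per spike must include true release failures, which she cannot yet separate from failures to excite the fiber.

Other concerns are less serious. Gabazine removes fast inhibition, and cesium and series resistance monitoring support reasonable recordings, although some dendritic filtering will remain. Biocytin helps confirm cell identity. Accidentally recruiting several fibers would tend to enlarge responses, so it would not explain such small ones.

She should not adopt the interpretation yet, and I am fairly confident that this protocol could produce the result for either weak or strong connections. I would make one change: stimulate the parent axon well away from the terminal, increasing power until short-latency responses appear abruptly and reach a plateau. She should then average all trials on that plateau, including failures. If that mean is still about one miniature current, her conclusion becomes reasonable.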